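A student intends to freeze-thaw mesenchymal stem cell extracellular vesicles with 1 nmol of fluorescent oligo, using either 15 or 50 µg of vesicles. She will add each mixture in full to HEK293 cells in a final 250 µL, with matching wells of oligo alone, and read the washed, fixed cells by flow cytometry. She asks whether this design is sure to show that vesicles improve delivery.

**1. Is a clear improvement guaranteed?**

No. She should expect only a small gain over free oligo, mainly with 50 µg of vesicles. Her design makes the comparison fair, but it cannot make the vesicles efficient carriers.

**2. Would ultracentrifuging the loaded vesicles give a more convincing answer?**

It might remove what she wants to measure. When 15 µg of HepG2 vesicles is loaded by freeze-thaw or sonication, one such spin eliminates almost all oligo signal on capture beads. Poor recovery and shedding of loosely bound oligo are both possible reasons. Her stem cell vesicles may behave differently, so before adopting a spin she would need to compare spun and unspun portions on beads, for both oligo and a vesicle marker.

**3. How should she set up and read the comparison?**

Since 1 nmol in 250 µL is 4 µM, her control wells need 4 µM free oligo. She should keep using the whole mixture, include the 50 µg dose, and after 4 or 8 hours credit the vesicles only with fluorescence above that control.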